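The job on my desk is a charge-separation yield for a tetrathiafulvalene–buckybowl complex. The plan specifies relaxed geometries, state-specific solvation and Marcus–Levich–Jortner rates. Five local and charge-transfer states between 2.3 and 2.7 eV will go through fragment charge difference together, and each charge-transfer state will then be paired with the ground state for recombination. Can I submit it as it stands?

One piece of this model has its size decided in advance: recombination gets exactly two states. If a size like that is too small, the calculation still returns numbers, but they carry the missing pieces inside them. I'm reminded of spatial memory research, where recalled dots drift towards favoured regions of an image. Allow too few regions in the fit, and it returns misplaced ones.

Here the recombination coupling would carry the burden. The ground state is remote, but its partner sits among four other states. Their mixing probably pollutes the off-diagonal charge difference, and the formula multiplies that by over 2 eV. I could predict rapid recombination and report far too little surviving charge.

So the gap that seems to excuse pairwise treatment doesn't. Recombination couplings can be overestimated by factors of 30 to 100, whereas the separation couplings that we're treating so carefully move about threefold at most. Fairly pure charge transfer won't clear a state either. Other groups don't always see this, so I need my own comparison.

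Before submitting, I'll put the ground state into the same charge-difference matrix as the other five. I'll diagonalize, transform the Hamiltonian, and rediagonalize within the neutral and charge-transfer blocks. Then I'll add higher states until the recombination couplings level off, list them beside the pairwise ones, and compute the yield from the stable set.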